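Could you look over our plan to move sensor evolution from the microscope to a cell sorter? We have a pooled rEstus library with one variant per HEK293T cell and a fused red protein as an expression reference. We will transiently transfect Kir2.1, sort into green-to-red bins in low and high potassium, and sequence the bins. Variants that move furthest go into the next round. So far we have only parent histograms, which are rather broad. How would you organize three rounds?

I would replace Kir2.1 before the first sort. It acts on ASAP-family sensors themselves, reducing their response and pushing their midpoint positive, so the problem follows you to any instrument. Expect rEstus to lose roughly a quarter of its signal, with single mutations potentially changing that considerably. Three rounds could enrich tolerance of Kir2.1. Neither the red reference nor a parent control corrects this, and later validation cannot retrieve variants you sorted away.

1. **Choose a substitute.** Start with chicken Kir2.2, keeping rat Kir1.1 and human TASK3 in reserve. All interfere only weakly, but their suitability for your assay needs testing, so titrate DNA against measured resting potential. Kv10 and KCa channels are less convenient because they need depolarization or calcium to open.

2. **Patch a small panel.** Record the parent and several variants from −120 to +80 mV, both alone and with the substitute. Scale fluorescence to its −120 mV value.

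3. **Fit cells individually.** Use F(V) = Fmax − A/(1 + exp(−(V − Vh)/k)) to obtain amplitude A, midpoint Vh and slope factor k. Parameters from barely responding cells mean little.

4. **Decide whether the channel passes.** Take ΔF = F(−120) − F(+80) and loss = 1 − ΔF(with channel)/ΔF(alone). I would want losses around a tenth or less, little midpoint movement and an unchanged ranking.

5. **Check dependence on expression.** Plot ΔF against current density at −120 mV. Added scatter and a downward trend are warnings. Including nonconducting Kir2.1-V302M lets you distinguish interference from clamp error in your original setup. Uneven Kir2.1 expression might also be broadening your histograms.

6. **Keep a fallback.** If you must retain Kir2.1, try building on A79W in the S1 helix, after checking its curve and kinetics in your backbone. Calibrate at matching channel expression. Switching to a 480/400 nm excitation ratio will not avoid the distortion.

Begin sorting once the panel passes, and patch the leading variants after each round.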